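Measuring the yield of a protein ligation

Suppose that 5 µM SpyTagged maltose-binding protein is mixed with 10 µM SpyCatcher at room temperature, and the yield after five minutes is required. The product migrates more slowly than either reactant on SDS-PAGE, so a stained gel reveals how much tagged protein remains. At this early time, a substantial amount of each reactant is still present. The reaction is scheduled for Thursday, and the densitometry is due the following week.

The gel must also be run on Thursday. Although boiling in SDS seems a final stop, SpyCatcher can apparently go on coupling in stored samples, perhaps after refolding. Since the linkage is permanent, any such reaction raises the apparent yield.

Assemble the gel beforehand. At five minutes, add SDS buffer, heat at 95 °C for a further five minutes, and electrophorese at once beside an equal load of unreacted tagged protein. The yield is 1 − U/U0, where U and U0 are the unshifted intensities in the reaction and reference lanes.

Delay may inflate the result as much as about twofold, although this magnitude is poorly established and cannot serve as a correction. Any storage procedure therefore requires validation. Aliquots of an incomplete reaction, run fresh and after the longest storage, must agree within replicate error. Partners denatured individually and then combined must also show negligible product, both fresh and stored. Without these controls, a stored sample sets only an upper limit, and the timed reaction should be repeated.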